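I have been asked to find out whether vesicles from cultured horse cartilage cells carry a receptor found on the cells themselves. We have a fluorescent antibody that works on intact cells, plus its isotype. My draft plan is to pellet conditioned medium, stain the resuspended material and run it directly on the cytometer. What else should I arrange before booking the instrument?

I need more cultures. Human leukocyte particles can stain above isotype and antibody-only controls without their source cells having the antigen, so I should anticipate that in horse vesicles and test for it. I will grow at least two horse cell types lacking the receptor, because a lone negative can conceal the problem. Their vesicles get the same isolation, input amount and antibody concentration as mine, alongside isotype, antibody alone and a known positive. Unless the cartilage vesicles come out above all the negatives on repeat preparations, I will write "no specific staining detected".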